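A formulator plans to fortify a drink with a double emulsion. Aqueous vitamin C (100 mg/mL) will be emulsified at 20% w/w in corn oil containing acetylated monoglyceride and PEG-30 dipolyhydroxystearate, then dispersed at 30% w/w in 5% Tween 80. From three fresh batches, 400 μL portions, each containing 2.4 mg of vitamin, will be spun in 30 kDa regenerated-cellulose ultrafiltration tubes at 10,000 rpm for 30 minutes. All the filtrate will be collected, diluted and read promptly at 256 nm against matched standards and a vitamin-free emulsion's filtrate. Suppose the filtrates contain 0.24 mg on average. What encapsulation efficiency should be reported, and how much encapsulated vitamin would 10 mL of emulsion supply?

Let's check the inventory first. We have 100 mg/mL × 0.20 × 0.30, or about 6 mg/mL, taking densities as near one. That matches 2.4 mg per portion, which holds roughly 24 μL of inner water, 96 μL of oil and 280 μL of outer phase.

Could the device be holding back free vitamin? At 176 Da, ascorbic acid is far below the cutoff, and it has little affinity for hydrophilic regenerated cellulose or the tube. A square centimetre or so of membrane might plausibly bind a few micrograms, against the 240 μg we collect. We would need to lose 24 μg to move the efficiency by one point, and 120 μg to move it by five. Adsorption is too small to matter.

What about outer liquid that never gets through? Droplets and Tween micelles stay behind with some water, and the concentrated inner phase can draw in more osmotically. However, the oil tends to cream, and 30 minutes is a generous spin for this volume. If we recover roughly 80 to 90% of the outer phase, the true free amount is 0.27 to 0.30 mg, giving 88 to 89% efficiency. Recovery would have to fall to half to bring us down to 80%, and weighing the filtrate would reveal that. Any droplet rupture during the spin pushes the result the other way.

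At the reading step, our filtrate is near 1 mg/mL, so it needs about a hundredfold dilution. Prompt reading against matched standards limits oxidation error, and the blank covers any surfactant that passes.

We should report (2.4 − 0.24)/2.4, or about 90% encapsulation efficiency. Ten millilitres of fresh emulsion contains 60 mg of vitamin C, so it supplies about 54 mg encapsulated, with about 6 mg free.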